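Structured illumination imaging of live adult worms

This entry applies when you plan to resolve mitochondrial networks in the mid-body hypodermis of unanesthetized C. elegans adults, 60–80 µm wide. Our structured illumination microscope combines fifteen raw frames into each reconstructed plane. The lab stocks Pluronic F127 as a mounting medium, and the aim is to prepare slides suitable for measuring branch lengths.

1. Suspend 30 µm polystyrene beads in 30% w/v F127 at 4°C, where it stays liquid. Spacers are needed because adults crawl roughly 100 µm per five seconds in uncompressed gel, misaligning raw frames. Even 40 µm spacers leave about 25 µm.

2. Place worms in 10 µL of buffer on a slide. Spread suspension around the drop and on a coverslip so that gel will surround them.

3. Within two minutes, press evenly onto one layer of beads, then allow setting at room temperature. This flattening reduces mid-body and tail movement to 1–2 µm per five seconds. The nose remains mobile.

4. Record short widefield time-lapses with and without compression, since labs' results disagree and internal structures still shift a few microns. Compare mitochondrial movement over fifteen frames with your required resolution.

5. Plan to lift the coverslip and dissolve the gel in buffer after about ten minutes, which adults tolerate well.

6. Reconstruct the acquisitions in which movement stays below the finest detail you need.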